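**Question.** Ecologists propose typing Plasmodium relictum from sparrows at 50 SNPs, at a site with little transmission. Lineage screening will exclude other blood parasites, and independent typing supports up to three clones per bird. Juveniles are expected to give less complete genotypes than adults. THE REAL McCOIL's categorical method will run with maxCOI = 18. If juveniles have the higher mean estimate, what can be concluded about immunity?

**Model answer.** Co-infecting species could mimic extra clones, but screening removes that concern.

The important feature is a broad allowable range combined with one group's sparser data. Where information runs short, a fitted value may reflect the freedom it was given, possibly through faulty convergence or errors in other fitted quantities.

Juveniles would be the more exposed to this, so an apparent age effect might be wrongly credited to acquired immunity.

Nothing about immunity follows yet. For simulated human malaria at low transmission, an ample maxCOI can produce very high estimates in single-clone samples without heterozygous calls, chiefly those with many missing or minor-allele calls. In birds this remains a suspicion.

To settle it, refit with maxCOI = 3 and M0 = 2, then vary both and compare each bird's estimates with its call fractions. A true juvenile excess should appear as greater heterozygosity at called loci. Count jumps in homozygous birds as artifacts, and loosen the cap only if birds reaching it show heterozygosity supporting more clones.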